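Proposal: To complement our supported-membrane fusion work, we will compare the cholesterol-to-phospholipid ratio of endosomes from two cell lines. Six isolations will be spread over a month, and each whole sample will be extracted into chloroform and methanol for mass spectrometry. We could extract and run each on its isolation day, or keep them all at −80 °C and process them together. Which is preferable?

Review: Freezing a biological preparation raises the possibility that something delicate will fail while the bulk persists. That matters in your fusion work, where frozen endosomes can give malformed membranes that dock particles but don't fuse, and where stocks should spend at most two weeks at 4 °C.

To mislead you, though, the damage must affect something you measure. These vesicles may well lose their ability to form a working bilayer, but you will dissolve each sample entirely, and rearranging its membranes doesn't change how much cholesterol or phospholipid it holds. Take the second option, which avoids day-to-day differences in extraction and instrument response. Freeze each isolation promptly, extract them together with your usual internal standards, and randomise the run order.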